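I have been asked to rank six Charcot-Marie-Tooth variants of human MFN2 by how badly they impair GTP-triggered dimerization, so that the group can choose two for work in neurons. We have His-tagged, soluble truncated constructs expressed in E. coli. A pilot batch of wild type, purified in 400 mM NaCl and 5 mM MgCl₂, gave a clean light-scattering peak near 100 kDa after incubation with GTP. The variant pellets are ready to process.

That pilot dimer may predate the GTP. In those buffers MFN2 retains bacterial nucleotide and emerges mostly paired, so my ranking could reflect carryover. I need empty monomers, including fresh wild type.

I will omit magnesium and use 1 M NaCl for lysis and Ni-NTA, then dialyze overnight in 800 mM NaCl, still without magnesium. Only the gel filtration buffer gets 150 mM KCl and 5 mM MgCl₂. Before adding GTP, I will confirm that each protein is about 50 kDa and that a denatured aliquot shows no nucleotide by HPLC.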